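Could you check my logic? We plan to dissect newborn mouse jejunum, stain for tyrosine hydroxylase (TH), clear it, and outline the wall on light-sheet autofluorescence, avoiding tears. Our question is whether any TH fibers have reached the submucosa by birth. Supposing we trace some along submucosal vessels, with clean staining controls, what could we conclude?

You will be handling a layered specimen without confirming that every layer stays on, and anything that comes off goes unmeasured. Cleared gut can lose its outer muscle and myenteric plexus almost invisibly. That is why comparisons of wall signal require a 3D check for both plexuses, along with removal of bright incoming bundles.

To mislead you, however, the loss would have to bear on a claim about amount or absence. Yours is a claim of presence. Peeling cannot put fibers into the submucosa, and a bundle lying outside the wall cannot account for an axon traced within it. Use your outline as planned, and conclude that TH fibers have arrived by birth.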